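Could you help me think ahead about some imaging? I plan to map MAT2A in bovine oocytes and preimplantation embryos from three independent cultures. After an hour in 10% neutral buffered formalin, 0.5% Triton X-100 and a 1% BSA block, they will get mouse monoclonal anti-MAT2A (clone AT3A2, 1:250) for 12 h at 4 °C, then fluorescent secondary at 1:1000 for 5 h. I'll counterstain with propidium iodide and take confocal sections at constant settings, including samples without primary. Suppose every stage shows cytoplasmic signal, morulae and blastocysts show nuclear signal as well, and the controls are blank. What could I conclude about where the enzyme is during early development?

Your blank controls would exclude appreciable secondary antibody binding, autofluorescence and propidium iodide bleed-through, but they cannot show what the primary binds. Could AT3A2 be recognising another bovine protein? To change the map, that protein would have to supply most of the signal in one compartment. MAT2A is highly conserved among mammals, so recognition of the bovine enzyme is likely. The obvious alternative, MAT1A, is closely related but predominantly hepatic, and your pattern suits an enzyme known to work in both cytoplasm and nucleus. Cross-reaction remains possible, but nothing here particularly points to it.

I would also consider whether early nuclei could look negative because the antibody cannot reach them. Oocytes and early blastomeres are large, but 0.5% Triton and those long incubations should give adequate access, and even staining deep in the cytoplasm would be reassuring. Without RNase, propidium iodide also stains cytoplasmic RNA, though nuclei should usually remain identifiable. Remember that metaphase II oocytes have no nucleus, so only germinal vesicle oocytes and interphase cells can be scored for nuclear signal.

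You could reasonably conclude that MAT2A immunoreactivity is cytoplasmic from oocyte to blastocyst and becomes detectable in nuclei at the morula and blastocyst stages. The likeliest reading is that the enzyme is present throughout and gains a detectable nuclear pool later. That would not prove its complete absence from earlier nuclei, or show that the nuclear enzyme is active in chromatin methylation. A blot of bovine material showing a band near 44 kDa would support the assignment, while a second antibody or loss of staining after knockdown would confirm it more directly.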